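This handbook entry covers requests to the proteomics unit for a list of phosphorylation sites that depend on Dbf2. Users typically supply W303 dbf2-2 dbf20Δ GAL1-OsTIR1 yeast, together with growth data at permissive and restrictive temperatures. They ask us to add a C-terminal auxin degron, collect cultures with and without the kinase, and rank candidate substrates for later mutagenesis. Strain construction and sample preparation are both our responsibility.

1. Install and sequence CDC14-TAB6-1 before any tagging. In this genotype, either one or three miniAID repeats kill uninduced cells, so a smaller tag is no solution. The dominant allele partly bypasses Dbf2 by loosening Cdc14 from its nucleolar anchor.
2. Add 3×miniAID-kanMX, select on YPD with G418 at 25°C, and resequence dbf2-2, because recombination can erase its mutations.
3. Spot clones and parent at 30°C on YPD and on 2% raffinose, 1% galactose, with and without 0.1–0.25 mM indoleacetic acid. Tagged clones should grow except on galactose plus auxin, which shows that the switch still works. Freeze independent clones with full genotypes.
4. Set the harvest time by western blot at the working temperature, since growth failure does not establish complete depletion.
5. Track budding, DNA content and lysis, because depleted cells can rebud.
6. Rank sites only against controls carrying the bypass, matched for heat, sugar, auxin and cell-cycle stage. Otherwise, changes caused by Cdc14 phosphatase could put false substrates on the list.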